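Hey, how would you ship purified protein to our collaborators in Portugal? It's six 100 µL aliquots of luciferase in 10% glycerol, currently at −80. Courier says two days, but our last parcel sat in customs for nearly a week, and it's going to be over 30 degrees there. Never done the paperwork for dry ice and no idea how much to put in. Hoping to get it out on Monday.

I'd send three aliquots on dry ice and keep three as insurance. Pack for ten days, which means about 20 to 25 kg in a thick-walled polystyrene box inside cardboard, allowing for 2 to 3 kg lost daily. Better still, use a courier that tops up dry ice in customs, such as World Courier, in which case about 10 kg will do.

Bag screw-cap tubes with absorbent material and bury them centrally. The box must be able to vent, so never seal it airtight.

Contact your shipping or safety office today, because air shipments of dry ice need a trained shipper. The box needs a Class 9 label, "UN1845, Dry ice", the net weight in kilograms and both addresses, with the dry ice also listed on the air waybill. A full dangerous goods declaration isn't normally required for non-hazardous protein.

From outside the EU, include a customs invoice with a realistic value, the recipient's EORI number and a description such as "purified non-infectious luciferase for research only", stating its source. Have your collaborators confirm import requirements and Portuguese holidays beforehand. If they aren't ready by Monday, wait a week.

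On arrival, they should leave the tubes at −80 for a few days, out of the bag and away from dry ice, so trapped CO2 doesn't acidify the protein on thawing.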